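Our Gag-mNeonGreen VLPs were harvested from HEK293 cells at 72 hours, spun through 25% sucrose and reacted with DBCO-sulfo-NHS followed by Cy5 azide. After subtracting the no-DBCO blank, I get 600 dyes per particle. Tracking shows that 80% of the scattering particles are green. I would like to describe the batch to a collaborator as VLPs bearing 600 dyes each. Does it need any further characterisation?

A cushion pellet contains both VLPs and extracellular vesicles, and coming from the same cells does not make them equally reactive. Vesicles can take nearly all the dye while only a few percent of VLPs become visibly labelled.

Your vesicle fraction is 0.20, so 600/0.20 = 3,000 dyes per vesicle would explain the entire reading. Find out whether they reach that level. Harvest a mock transfection at 72 hours, purify it identically and label it under the same conditions at one fifth of your total particle concentration. Call its blank-corrected dyes per particle E. Provided these vesicles behave like yours, VLP loading is (600 − 0.20E)/0.80. Carry the replicate errors through.

Next, image the batch and report the fraction of green spots with a Cy5 peak within 200 nm. A Cy5-only share near 20% of all spots would indirectly suggest that almost every vesicle reacted. Compare intensities as well, since confocal imaging can miss tens of dyes. Should both checks implicate vesicles, offer your collaborator labelled vesicles or explore genetic display.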